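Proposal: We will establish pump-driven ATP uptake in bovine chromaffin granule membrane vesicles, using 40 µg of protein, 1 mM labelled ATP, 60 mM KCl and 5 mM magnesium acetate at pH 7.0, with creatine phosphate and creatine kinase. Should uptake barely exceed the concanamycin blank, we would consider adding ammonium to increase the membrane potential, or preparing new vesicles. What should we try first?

Review: Both fallbacks keep the same concentrated background. If something there interferes, through an interaction too weak to matter when dilute, every repeat will inherit the problem. Synaptic vesicles in gluconate saline offer a precedent: they seem unable to acidify fully until the buffer is reduced, probably because it absorbs the few protons delivered.

Your chloride is enough to nearly abolish uptake at this ATP concentration, so you could end up discarding good vesicles. Lost potential doesn't account for that collapse, and neither ammonium nor nigericin reverses it.

Lower chloride first, preferably from the outset. Start at 5 mM, and confirm the peak with a series from 0 to 60 mM, each with its own blank. Substitute acetate or gluconate, and avoid sulfate, phosphate and phosphoenolpyruvate, which are inhibitors. The optimum rises with ATP, for reasons not yet understood, so if you later move to 4–8 mM ATP, repeat the series with extra points between 10 and 20 mM chloride.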